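Oceanographers count Richelia, a bacterium living inside diatoms, by looking for its orange glow on filters. In some blooms it glows red, for unknown reasons, like its host's chloroplasts, and occupied cells seem vacant.

Pathologists locate metals in brain sections with a very sensitive stain. Yet mass spectrometry often finds metal in unstained cases, probably because the stain develops only certain inorganic deposits.

Each method sees one form well and can report another as nothing.

Exercise.

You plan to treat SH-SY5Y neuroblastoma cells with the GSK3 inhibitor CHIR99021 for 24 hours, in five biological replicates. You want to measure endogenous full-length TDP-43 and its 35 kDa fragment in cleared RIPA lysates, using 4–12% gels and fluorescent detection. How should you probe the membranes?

Solution. Two forms must register here too, and success with one guarantees nothing about the other. Intact protein corresponds to the orange symbiont or stainable deposit, and the fragment to what goes unseen, though no common mechanism is known. A blind probe would suggest an inactive drug, when the fragment can fall by more than half.

Proteintech 10782-2-AP can show full-length protein yet miss the basal fragment, despite an overlapping immunogen. Begin with Abcam ab57105, at 1:1,000 overnight at 4°C. Because laboratories disagree about this, first confirm that the vehicle band would remain measurable after more than halving. Find it in an overexposed view, but quantify each band from data in which it is unsaturated.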